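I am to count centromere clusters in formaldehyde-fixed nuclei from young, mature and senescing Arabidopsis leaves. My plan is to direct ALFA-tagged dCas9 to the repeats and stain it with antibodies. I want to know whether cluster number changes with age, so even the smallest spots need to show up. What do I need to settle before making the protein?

The usual move would be to add a few tags, space them out and stop, but that leaves most of the available signal unused. Three tags are not measurably better than one, and GGGGS linkers make no detectable difference to six at the N-terminus.

What I need is tag number. With anti-ALFA minibody followed by secondary antibody, signal relative to tracrRNA tracks the count almost proportionally from three to twelve. Six on each end should give me about double the signal of three on each. I'll leave the linkers in, because I can't assume that construct works as well without them.

Should I double again? Twelve per end looks dimmer with more background. That rests on eye alone and could simply reflect a poor preparation, but it gives me no reason to start there.

I'll gel-check both candidates and stain at equal molarity, with Atto550 tracrRNA, matched exposures and a no-guide slide. Fading red could flatter my ratio, in which case I'll re-purify or take three per end. If green doubles and red and background stay put, I'll count every stage with six per end.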